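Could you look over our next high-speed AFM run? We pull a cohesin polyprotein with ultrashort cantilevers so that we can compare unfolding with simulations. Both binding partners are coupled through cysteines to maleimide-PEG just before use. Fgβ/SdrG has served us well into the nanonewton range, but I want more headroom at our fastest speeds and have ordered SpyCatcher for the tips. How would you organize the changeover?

Keep your SdrG tips, because the changeover may cost you headroom. A handle that releases lets the tip anchor be stretched repeatedly, which probably strengthens it by hydrolyzing the succinimide ring. SpyCatcher pickup loads a fresh, weaker adduct straight to failure, whichever instrument does the pulling.

Run a pilot with both handles at matched loading rates, and compare median and upper-percentile detachment forces. If you still need covalent pickup, try opening the rings on both tip and sample in mildly alkaline buffer. That remedy is unproven here, so confirm that forces rise and cohesin still folds.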